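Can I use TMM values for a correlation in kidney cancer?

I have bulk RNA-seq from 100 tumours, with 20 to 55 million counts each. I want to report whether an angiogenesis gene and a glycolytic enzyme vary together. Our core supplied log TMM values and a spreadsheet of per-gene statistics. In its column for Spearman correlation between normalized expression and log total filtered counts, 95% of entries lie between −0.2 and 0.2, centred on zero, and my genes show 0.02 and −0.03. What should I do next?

In bulk RNA-seq, a gene's counts need not rise in proportion to library size. When they do not, applying one scaling factor per sample leaves that gene with a depth trend. Two genes trending the same way look more correlated than they are, and two trending in opposite ways can lose a real correlation. This can happen within one batch and behind a clean PCA, so the deciding evidence is each gene's behaviour after normalization.

Your spreadsheet already contains that evidence, and it says you can use the TMM values. Here is the full sequence.

1. Work out the range expected by chance. About 95% of genes should have a correlation with log library size, L, within ±2/√n. For 100 tumours that is ±0.2, which matches your column, with no shift to either side.

2. Consider your own pair, A and B. Their correlations with L are essentially zero. The partial correlation is (rAB − rAL·rBL)/√[(1 − rAL²)(1 − rBL²)]. Your values change the numerator by 0.0006 and leave the denominator at almost exactly 1, so allowing for depth makes no practical difference.

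3. Keep the ordinary normalization. Heavy tails in that column, or clear trends in your genes, would have called for a gene-wise correction such as RUV-III with pseudo-replicates, or regression on L. Here it would have nothing useful to remove and could cost you some biological signal.

4. Plot the two genes' log TMM values against each other. Check that a handful of tumours are not responsible for the pattern, and colour the points by subtype if you have labels.

5. Calculate the correlation and its confidence interval. State in your methods that normalized expression showed no appreciable dependence on library size.

6. Interpret it with the usual care. Tumour purity and blood vessel content can make genes vary together without shared regulation, so examine cell composition separately. If much rests on this pair, confirm it with an independent assay.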